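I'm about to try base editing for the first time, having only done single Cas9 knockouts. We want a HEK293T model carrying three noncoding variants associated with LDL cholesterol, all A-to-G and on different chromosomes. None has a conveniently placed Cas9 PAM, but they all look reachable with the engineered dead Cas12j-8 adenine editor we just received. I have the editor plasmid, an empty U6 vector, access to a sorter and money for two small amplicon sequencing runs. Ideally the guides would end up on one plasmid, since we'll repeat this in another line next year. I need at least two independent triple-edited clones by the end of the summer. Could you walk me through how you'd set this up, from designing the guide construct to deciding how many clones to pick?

I'd validate the guides singly, combine them in one U6 array, and let the measured editing set your clone number. Allow 10–12 weeks.

1. Sequence all three loci in your own cells. Decide whether you need every allele edited, since 293Ts often have three or more copies.
2. Design two guides per site where possible, following the editor's published spacer length and window. Unlike Cas9, the PAM is T-rich and lies 5′ of the protospacer. Avoid other adenines in the window and runs of four Ts.
3. Clone each spacer after the Cas12j-8 direct repeat, checking that your vector has no Cas9 scaffold. Transfect 750 ng editor and 250 ng guide per 24-well at about 70% confluence. Read editing at 72 hours by Sanger and EditR.
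4. Assemble the winners from annealed oligos by Golden Gate, alternating repeats and spacers, with an optional final repeat. Leave out tRNAs and ribozymes, since this editor can use a plain three-guide array in 293Ts despite its dead nuclease site. Compare the array with the singles, alone and mixed, at equal total guide DNA. If it lags badly behind the mixture, try another spacer order or a 3′ HDV ribozyme, or use three U6 cassettes on one plasmid. Repeat this check in next year's line, which may behave differently.
5. Transfect again, adding a little GFP plasmid if the editor has no marker, and sort the brightest 20–30% at 48–72 hours. Spend your first amplicon run on this pool a few days later, including untreated cells. Freeze some, and retransfect if any site is below about 30%.
6. Multiply the three editing rates for a rough planning figure. At 30% each, that is 2.7%, so 200 clones would yield about five carrying all three variants. At 50%, screen about 50. Fully homozygous triples will be much rarer and will probably need another round on your best clones.
7. Sort single cells into two to three times that many wells, using two separate transfections to guarantee independence. Screen the weakest locus first by Sanger.
8. Use the second amplicon run to confirm allele fractions and exclude bystander edits in the finalists.

Keep two unedited clones from the same sort, because clonal variation can easily exceed a noncoding variant's effect.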